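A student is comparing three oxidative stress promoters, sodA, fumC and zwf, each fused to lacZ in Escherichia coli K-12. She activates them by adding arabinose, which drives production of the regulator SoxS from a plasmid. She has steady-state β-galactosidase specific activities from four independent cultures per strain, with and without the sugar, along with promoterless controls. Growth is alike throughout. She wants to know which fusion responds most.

**1. When would a ratio of activities give a misleading picture of such promoters?**

It can mislead when cells are exposed to an oxidant, which may inactivate β-galactosidase or hinder its translation. Induction is then understated by an amount that depends on the chemical. Such experiments call for transcript measurements and for testing each chemical on existing enzyme and an unregulated fusion.

**2. Does that concern apply to her cultures?**

It does not. Although these promoters belong to an oxidative stress response, she switches them on by supplying their activator with arabinose. No oxidant is applied, and the sugar does not attack the enzyme. The risk comes from the treatment's chemistry, whatever the genes normally do.

**3. How should she work out the answer?**

She should take the ordinary ratio. After subtracting the matching promoterless background, she divides specific activity with arabinose by specific activity without it for each culture. She then compares the three fusions by their mean ratios and the scatter among replicates. Her present data are enough for this.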